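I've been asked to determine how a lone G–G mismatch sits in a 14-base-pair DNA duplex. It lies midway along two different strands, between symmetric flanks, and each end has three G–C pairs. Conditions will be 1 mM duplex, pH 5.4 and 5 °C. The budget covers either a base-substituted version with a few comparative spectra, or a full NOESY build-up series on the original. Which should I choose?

End fraying needn't concern me, since the site is at least six pairs from either well-clamped end. What gives me pause is that two bases of the same kind face each other in matching surroundings. Whatever unequal arrangement they adopt, its reverse should be about as stable. Traffic between two such forms can broaden lines, and a peak diminished that way looks like one from protons far apart.

For G–G, the known forms are syn–anti and anti–syn. The peak at risk is the syn H1′–H8 NOE, the very one I'd be relying on. Broadening would affect every mixing time, so a careful build-up could overestimate the distance throughout and persuade me that both bases are anti. Counting iminos wouldn't rescue me, because at this pH and temperature even a solvent-facing one can show up.

I'll take the substituted duplex, and make the substitution N1-methylguanine at just one mismatch position. My working model is an exchanging Hoogsteen pair, which would explain both weak NOEs and two upfield iminos, the anti one bonded and the syn one exposed. The methyl is tolerated on the syn side, so it should stop the swapping.

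I'll need three spectra. An aromatic carbon–proton correlation should put the methylated base's C8 roughly 4 ppm downfield of the anti guanines. A NOESY should show its H1′–H8 peak nearing cytosine H5–H6 in strength. An imino overlay with the original should show the syn peak gone and little else changed. If peaks move all along the helix, I may have imposed a structure, and won't assign it to the original.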